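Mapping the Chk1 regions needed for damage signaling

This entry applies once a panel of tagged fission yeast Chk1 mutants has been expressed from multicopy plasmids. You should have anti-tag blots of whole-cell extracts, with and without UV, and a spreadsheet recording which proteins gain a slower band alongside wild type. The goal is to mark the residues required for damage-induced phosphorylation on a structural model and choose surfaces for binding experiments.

1. Accept clear induced shifts, but keep nonshifting mutants off the map for now. Multicopy expression leaves a small shifted fraction, which a mutation can render invisible even when wild type shifts. Mapping those residues as required could send the binding work to the wrong surface.

2. Regrow each nonshifter with wild type, S345A and empty vector, which control for induction and specificity. Keep untreated samples, irradiate the others on filters at 100 J/m², and allow recovery in medium until wild type is strongly phosphorylated.

3. Disrupt cells with beads in chilled lysis buffer (10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF, 2 mM DTT). Include orthovanadate and protease inhibitors to preserve the phosphoprotein. Remove debris with a slow spin.

4. Combine 10 mg of protein with mouse anti-tag antibody in 500 µL and rotate for one hour at 4°C. The large input concentrates scarce phosphorylated molecules. Titrate the antibody against Chk1 depletion to ensure capture.

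5. Collect on 50 µL of protein A beads for one more hour. Wash three times in lysis buffer to lower background, and elute by boiling for five minutes in 120 µL of 2× Laemmli buffer.

6. Resolve duplicate 55 µL samples on 8% gels. Use anti-phospho-S345 against fission yeast Chk1 to detect modification without needing a shift, and rabbit anti-tag to measure recovery. Always pair enrichment with phospho-detection, because the evidence is sparse and covers only the combination.

7. Map reproducible induced bands, including faint ones, as phosphorylation retained. Map an absent band as "no detectable S345 phosphorylation" only with recovery near wild type, a wild-type response and blank negative controls. Leave other cases uncolored, since lost protein also gives empty lanes. These negatives concern S345 alone.

8. Cross-check UV survival or checkpoint delay before selecting surfaces, because a functional negative suggests insufficient sensitivity. Function does not replace the blot, and an allele that works in multiple copies may fail once integrated.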